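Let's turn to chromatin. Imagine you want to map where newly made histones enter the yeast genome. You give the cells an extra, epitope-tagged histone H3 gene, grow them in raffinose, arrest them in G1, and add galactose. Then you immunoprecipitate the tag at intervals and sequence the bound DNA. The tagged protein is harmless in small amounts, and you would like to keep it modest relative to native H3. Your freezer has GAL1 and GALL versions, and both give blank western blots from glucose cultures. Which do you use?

Ask what your experiment assumes: every tagged histone was made after you added galactose. Anything made overnight gets packed into chromatin during replication and later passes for new. Your first concern is therefore how much the promoter makes in raffinose.

You might expect the weak one, GALL, to make less. It actually makes more, even though its induced output is only about a fiftieth of GAL1's. You get more background and less signal. With no glucose around, Gal80 has to keep Gal4 quiet, and it needs a pair of adjacent Gal4 sites to do that completely. The truncation in GALL breaks the pair, and that is probably why it leaks. Your blank blots couldn't show this, because in glucose Mig1 was helping.

Here is how you see it for yourself. Hook each promoter to the same fluorescent protein, integrate it, and confirm a single copy. Leave off any degron, because you want faint expression to build up, just as your histone would. Let the cells reach steady state in each medium they will meet before induction, above all raffinose, and measure them. Subtract the glow of cells without a reporter grown in that same medium. Now divide by the background-corrected signal of fully induced GAL1, and you have each leak on a common scale.

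Next, switch to a destabilized reporter and film single cells turning on and off. You want the tightest promoter that is still quick, strong and even enough for your sampling. Expect that to be GAL1. Are you worried about too much histone? Try a briefer galactose pulse.

Then test the real strain, since a reporter is only a stand-in. Keep your stocks on glucose, and check for tag in chromatin after raffinose growth and in an uninduced sample at your final time point. If there is too much, cut down the hours in raffinose or add a second control on the tagged protein.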